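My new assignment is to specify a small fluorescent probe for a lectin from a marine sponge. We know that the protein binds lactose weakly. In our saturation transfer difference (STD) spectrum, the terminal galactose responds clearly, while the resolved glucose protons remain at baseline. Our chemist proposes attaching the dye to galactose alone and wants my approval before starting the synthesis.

What would removing glucose cost? The spectrum cannot tell me, because it misses hydroxyl hydrogen bonds in D2O and many glucose protons overlap. Losing just 1.4 kcal/mol weakens binding about tenfold. With excess ligand, occupancy is [L]/([L] + Kd), so a hypothetical Kd rising from 3 to 30 mM would reduce occupancy at 2 mM from 40% to about 6%.

I therefore need methyl β-galactoside and allolactose, the β1,6 isomer, measured alongside lactose. I'll keep everything at 25 µM protein, 2 mM sugar, 285 K and 2 s saturation, then compare fractional intensity losses, (Ioff − Ion)/Ioff, for resolved peaks.

Signals from all three would show that galactose is enough, although perhaps weaker. Signals from lactose only would argue for keeping glucose and the β1,4 linkage. If the galactoside alone fails, I suspect that glucose helps in either linkage. If allolactose alone fails, I suspect steric hindrance.

How commonly this happens is unknown, and very tight binders can also be silent. I'll confirm the choice with an affinity measurement before approving it.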